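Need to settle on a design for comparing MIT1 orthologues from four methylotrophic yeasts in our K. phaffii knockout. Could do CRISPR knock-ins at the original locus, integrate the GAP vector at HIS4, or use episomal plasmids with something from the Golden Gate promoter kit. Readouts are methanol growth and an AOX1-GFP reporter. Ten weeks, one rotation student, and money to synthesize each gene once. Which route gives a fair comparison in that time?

I'd use CRISPR knock-ins at the original locus. Each orthologue then sits in single copy under the native, methanol-responsive promoter. A single GAP-driven copy can supply too little Mit1 on methanol, so even a good activator could give slow growth and weak GFP. Episomal copy number variation and plasmid loss would blur both readouts.

Order the four genes now, codon-optimised by the same method, with the same small C-terminal tag and Golden Gate ends that also fit your GAP vector. Use homology arms of about 1 kb, check that the knockout retains the MIT1 promoter and terminator, and target the deletion marker or junction so one guide serves every construct. Start from a single knockout clone already carrying the reporter, so GFP copy number is constant. Include the knockout, a wild-type reporter strain, and K. phaffii MIT1 restored with and without the tag. You can amplify that gene from genomic DNA.

Allow weeks 1 to 3 for synthesis and cloning, 4 to 6 for transformation and sequence verification, and 7 to 9 for assays, leaving one spare. Have the student pilot the K. phaffii knock-in while the genes are being made, because homologous recombination is the likeliest bottleneck. If KU70 is intact, plan to screen 24 to 48 colonies per construct.

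Assay three independent clones each. Measure growth in minimal medium with 0.5% methanol, and GFP by flow cytometry at about 0, 4, 8 and 24 hours after a shift from glycerol. Include sorbitol plus methanol, so strains that cannot grow on methanol still have the energy to make GFP. Blot for the tag before calling any orthologue inactive, and remember that weak complementation may reflect a poor fit with K. phaffii partners.

If the pilot has yielded no correct clones by week 4, integrate all the constructs at HIS4 with about 1 kb of the MIT1 promoter and confirm single copies by qPCR. Keep GAP for asking afterwards whether constitutive expression rescues a weak orthologue, comparing one to three verified copies with matching K. phaffii MIT1 controls. Extra copies can restore growth without restoring the normal response to methanol concentration.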